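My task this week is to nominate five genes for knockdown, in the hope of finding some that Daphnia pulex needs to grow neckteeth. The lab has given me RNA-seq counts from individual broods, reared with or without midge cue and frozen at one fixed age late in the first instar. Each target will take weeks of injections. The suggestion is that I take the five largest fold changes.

Those five could simply be the genes that change fastest before a molt. Carefully timed broods can still occupy different molt sub-stages, with larger expression differences than the cue produces. If exposed broods are behind, any gene that falls toward premolt will look induced, and we could waste months on it.

Before ranking, I need the premolt markers kkv and nvd1 mapped onto a principal component plot of roughly 500 highly variable genes. I'll label the sub-stages, tally treatments in each, and make comparisons only where both are replicated, recording what I omit.

Next I'll take the first principal component of the two markers' variance-stabilized counts as phase. My shortlist will come from a likelihood-ratio test of `~ phase + treatment` versus `~ phase`, provided the treatments overlap in phase. Otherwise I need more broods.

I'll favor genes whose fold changes survive adjustment. Cuticle genes and proteases stay eligible, since they can follow both molt and cue. I could miss genes acting through a cue-induced delay. That delay is unproven, so I'll separately check whether treatment predicts phase.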